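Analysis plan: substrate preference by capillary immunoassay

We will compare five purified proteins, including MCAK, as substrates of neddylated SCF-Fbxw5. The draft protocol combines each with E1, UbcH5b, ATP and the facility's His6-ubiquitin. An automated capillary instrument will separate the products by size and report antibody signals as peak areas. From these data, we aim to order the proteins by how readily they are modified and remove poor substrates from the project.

A ranking taken straight from the draft protocol could put a good substrate last. MCAK is modified weakly by this ligase with His6-ubiquitin and much faster with untagged ubiquitin. That difference arises in the reaction, so capillary detection will inherit it. Its extent among the other four proteins is not established. The primary analysis will therefore use untagged ubiquitin.

1. We will combine 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 1 µM UbcH5b and 0.15 µM neddylated ligase with ATP at 30°C. Each protein will also have a no-ligase control.

2. We will sample at 0, 5, 15 and 45 minutes, moving earlier for any protein that plateaus quickly. Late samples can let a slow reaction catch up.

3. We will detect each substrate with its own antibody. The fraction modified will be the area of the modified species divided by the total area of modified and unmodified substrate, less the corresponding no-ligase fraction.

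4. We will rank the proteins at a shared time that precedes their plateaus.

5. Before accepting the facility's stock for any comparison, we will run both ubiquitins at equal concentrations on every weak substrate and one strong substrate. These reactions will use the same E2, matched pre-plateau times and no-ligase controls.

6. If the His6 form slows only some proteins, all comparisons will use untagged ubiquitin. If it slows all of them, we will stay with untagged or validate a fresh stock. If it slows none, it can serve in those reactions, and any weakness has another source.

The paired reactions separate selective from general slowing, but do not identify a mechanism. No protein will be removed for a low signal until it has been assayed with untagged ubiquitin.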